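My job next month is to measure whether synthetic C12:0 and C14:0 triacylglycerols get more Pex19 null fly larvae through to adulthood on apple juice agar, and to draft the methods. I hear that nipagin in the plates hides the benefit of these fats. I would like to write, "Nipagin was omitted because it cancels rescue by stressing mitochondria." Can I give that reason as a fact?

No, I can't. What I can say firmly is that these fats fail to rescue on agar containing nipagin and do rescue without it. The reason remains open.

The synthetic preparations cost healthy flies a little survival on standard plates, perhaps because of impurities or the fats themselves. That burden might add to mitochondrial stress from nipagin and wipe out the gain. Alternatively, with the antifungal gone, yeast or other microbes might convert the fats into something gentler or more readily absorbed. My adult counts won't distinguish these ideas, and the remedy works under either.

So my priority is to pour my own plates, fresh and free of nipagin, using 25% apple juice, 2.5% sucrose and 2% agar. I'll stir 42 g of yeast with 10 ml of tap water and work each fat into fresh paste, beginning at the 5% used for coconut oil.

I need four diets: the two synthetics, coconut oil and nothing added. The oil is my positive control, though it rescues even over nipagin and so would never alert me to masking. Mutants on plain paste go on identical agar to separate the fat's effect from the medium's. I expect them to do poorly, as omission alone is no help. Healthy larvae get all four diets so that I can spot harm.

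For every condition I'll pick five groups of 25 first instars, note any microbial growth, and count emerging adults. Each plate is one replicate.

I'll give the full medium recipe and use this sentence: "Nipagin was omitted because it masks rescue of Pex19 null mutants by these synthetic fats, through a mechanism that remains unresolved."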